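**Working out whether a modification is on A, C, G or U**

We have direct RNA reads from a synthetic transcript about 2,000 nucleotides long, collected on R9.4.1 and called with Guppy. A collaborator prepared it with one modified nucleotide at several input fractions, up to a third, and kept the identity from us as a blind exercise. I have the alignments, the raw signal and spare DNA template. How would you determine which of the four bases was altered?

**Best answer:** Compare every position with the same position in unmodified RNA before you group anything by base. Grouping first can give you U as a false answer. It is the most error-prone base on your platform, and both pseudouridine and biotinylated cytidine add errors mainly there. The pore senses roughly five nucleotides at once, so a modification may upset nearby U calls, although that explanation is untested. Removing a pooled background leaves the misleading increase intact.

1. Use your spare template to make several independent unmodified preparations, and sequence them the same way.
2. For each position in each sample, compute error = mismatches / (matches + mismatches).
3. Take the modified sample's error minus the mean control error at that position. Let the disagreement among controls set your noise threshold and minimum coverage.
4. Order the positions by this difference. Tally the reference bases in the top and bottom 5%, about 100 sites each for you.
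5. Choose the base that is more common at the top than at the bottom or in the transcript overall.
6. Try other cutoffs, where the enrichment should persist. Then rank one control against another, where it should vanish.

For supporting evidence, examine indel rates across doses and dwell times in five-base windows centered on your candidate. Go by effect size rather than P-values. Biotinylated cytidine can lengthen dwell by about half, while other base modifications may move it by only about a tenth or less. Raw current comparisons can help, but can miss pseudouridine and N1-methyladenosine. Keep pooled curves for displaying dose response, remembering that methylated adenosines may leave them nearly flat.

The result suggests a parent base. It cannot tell cytidine modifications apart or classify single molecules, and it is unreliable for 2′-O-methylation, where modified C can look like A. The evidence behind the approach is thin, so run known standards on your own template too.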